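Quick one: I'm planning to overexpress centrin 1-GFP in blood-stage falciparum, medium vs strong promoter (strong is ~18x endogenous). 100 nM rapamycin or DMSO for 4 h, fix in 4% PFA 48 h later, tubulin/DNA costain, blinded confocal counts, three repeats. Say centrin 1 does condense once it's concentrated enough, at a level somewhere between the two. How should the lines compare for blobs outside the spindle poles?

If the condensation threshold lies between the two expression levels, I expect different behaviour on either side of it. Below it, centrin should join its normal sites at the poles, with the excess staying diffuse. Above it, the excess can form separate bodies elsewhere.

Could GFP itself be making those bodies? Common variants dimerize weakly, with a dissociation constant of roughly 100 µM, and that can help an already self-associating protein cluster. To spoil the comparison, though, the tag would have to push the medium line over the threshold too, or aggregate enough to swamp centrin's own behaviour. GFP is usually diffuse in these parasites, and both lines carry the same fusion, so I'd expect a modest threshold shift at most.

I also wonder about timing, since 48 hours is about one cycle and the parasites will return to roughly the stage at which they were treated. That allows ample time for expression, but a ring-heavy sample would offer few spindles to score. Comparing schizonts with similar nuclear counts, using the tubulin and DNA stains, takes care of that.

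So I'd expect the rapamycin-treated strong line to show clearly more cells with blobs outside the poles, and more blobs per cell, especially among the brightest parasites. The medium line should show mainly pole foci and diffuse signal, with few or no extra blobs. The DMSO controls should have essentially none, apart from occasional leaky induction. That pattern would support concentration-dependent assembly, although fixed images won't establish that the blobs are liquid.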